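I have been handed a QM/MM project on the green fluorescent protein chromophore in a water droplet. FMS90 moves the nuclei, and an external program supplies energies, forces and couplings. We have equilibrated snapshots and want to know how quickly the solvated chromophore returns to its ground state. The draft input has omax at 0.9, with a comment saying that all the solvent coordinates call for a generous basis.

These decay curves arise as population flows into spawned children, so rejected children can look like solvent-induced slowing. Even with QM/MM, FMS90 demands an absolute parent-child overlap above omax at spawning, then overlaps with existing functions below omax after back-propagation. Our supposedly generous 0.9 could starve the basis through the first condition, just as 0.1 could through the second. I will use 0.5 and, since that choice is empirical, rerun identical starting positions and momenta at 0.4 and 0.6. If they disagree, I will tally accepted spawns and each test's rejections.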